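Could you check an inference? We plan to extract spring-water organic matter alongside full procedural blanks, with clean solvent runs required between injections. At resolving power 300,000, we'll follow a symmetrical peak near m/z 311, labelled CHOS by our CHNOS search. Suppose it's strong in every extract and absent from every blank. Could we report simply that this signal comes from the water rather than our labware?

Carryover would be most people's objection, but your clean solvent runs answer it. I paused instead over one peak standing for one composition in a complex mixture. Species too close to separate merge, and the expected one receives all the credit. Your peak is about 1 mDa wide, and a CHOS label can cover unresolved ions containing P, Cl or F. If you were claiming a sulfur compound, you'd need to match measured fragment losses against a list including those elements, before filtering by formula.

But merging misleads only when the conclusion depends on which ions make up the peak, and you're claiming only where the signal originates. Whether it holds one composition or four, none is detectable in the blanks. So yes, that result would support an origin in the water. Run the comparison as planned, and report the measured m/z with its sample and blank intensities.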